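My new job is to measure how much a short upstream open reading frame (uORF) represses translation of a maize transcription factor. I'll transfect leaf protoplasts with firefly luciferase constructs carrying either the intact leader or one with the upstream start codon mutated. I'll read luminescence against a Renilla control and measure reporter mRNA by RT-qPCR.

A maize uORF makes me think about footprint length. In Ribo-seq, selecting 27–36 nt drops short footprints that can be enriched near starts, probably shrinking uORF-to-main-ORF ratios somewhat. Different labs recover different amounts, usually small, so for sequencing I would collect 20–38 nt and check ratios under both windows.

Here, though, my signal is light from an enzyme. No footprints are size-selected, so that loss cannot occur. I'll normalize firefly to Renilla, account for reporter mRNA, and report the mutant-to-intact ratio across independent transfections as fold repression.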